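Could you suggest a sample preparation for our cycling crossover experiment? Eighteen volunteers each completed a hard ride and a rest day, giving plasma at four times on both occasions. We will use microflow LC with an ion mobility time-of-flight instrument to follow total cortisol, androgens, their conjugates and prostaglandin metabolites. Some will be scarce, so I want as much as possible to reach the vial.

Much of the steroid in plasma is protein-bound and can sink with the precipitate, whatever instrument follows. Skip phosphoric acid, which can make recovery poorer. After adding your internal standards, give each sample 15 minutes at 37 °C with 0.4 mg/mL proteinase K plus 5 mM CaCl2. Next, add 0.1 M ZnSO4 and cold methanol at 1:2:2 with the plasma, respectively. Spin, bring the supernatant to 25% methanol with water, and extract on HLB. This approach is not widely validated, so first compare absolute signals from spare plasma with and without digestion.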